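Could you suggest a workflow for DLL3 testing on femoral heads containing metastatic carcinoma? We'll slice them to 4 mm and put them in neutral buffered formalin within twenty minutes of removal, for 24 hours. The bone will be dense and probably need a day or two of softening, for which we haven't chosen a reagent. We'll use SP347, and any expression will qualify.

Poor fixation is the usual fear, but thin slices fixed that promptly take care of it.

Your open choice is a long chemical treatment ahead of the measurement. Judging such treatments only by how much signal survives overlooks any signal they introduce. With your permissive threshold, an unsuitable decalcifier could qualify a tumour that expresses nothing.

Formic/hydrochloric acid for 24–48 hours can do just that, giving negative cells membranous staining while weakening genuine granular cytoplasmic staining. Nobody knows why, and the evidence is thin.

Embed any soft tumour without decalcification. For the rest, try formic acid/sodium formate at pH 2.2. First put replicate negative, low and higher-expressing material through your actual exposure times, against formalin-only partners. Accept the process only if negatives stay blank, low expressers remain visible, localisation holds and H-scores shift no more than replicates and readers differ. Should any specimen receive prolonged strong acid, report membranous-only staining as indeterminate.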